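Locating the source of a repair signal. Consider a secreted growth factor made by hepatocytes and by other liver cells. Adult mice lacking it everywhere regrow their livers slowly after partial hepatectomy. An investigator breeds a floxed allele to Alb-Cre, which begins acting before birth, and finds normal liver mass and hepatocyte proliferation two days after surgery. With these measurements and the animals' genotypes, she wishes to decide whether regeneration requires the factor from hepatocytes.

A normal conditional mutant is informative only to the extent that the gene was removed. Long exposure to Cre does not establish removal, since each driver and allele pair has its own efficiency. Residual expression pushes the result toward no effect, particularly when intact cells can secrete a product for their neighbors. A familiar early driver can therefore overlook a phenotype that a later one exposes.

The decisive step is to measure loss in hepatocytes during regeneration. The floxed exon is quantified in purified cells, or its transcript is detected with a probe inside that exon. A Cre reporter is no substitute, as it reports on a different locus. In diploid flox/flox cells, a deleted allele fraction p implies a null fraction between max(0, 2p − 1) and p. Thus 90% deletion leaves 10–20% of cells with a functional copy. Many hepatocytes are polyploid and have more copies to lose, which makes the in situ assay especially useful.

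The experiment is then repeated with an independent driver, such as hepatocyte-directed Cre delivered in adulthood. Each driver needs Cre-only controls. Where deletion is partial, a flox/null design reduces the recombination required.

Readouts are taken from the global knockout, in this case regrowth and proliferation. They are scored at several times after surgery, always after Cre has acted, and the fraction of affected animals is reported. Conflicting outcomes are investigated by comparing efficiency and cellular range. Alb-Cre, for example, can also delete in bile duct cells.

Meanwhile, the defensible statement is that no regeneration defect was detected in Alb-Cre; flox/flox mice at two days, and that incomplete deletion could conceal a hepatocyte requirement. "Dispensable" requires timely, near-complete loss, preferably with concordant drivers, and applies only to the times and traits examined. Combined deletions can then test compensation.

Laboratories differ in how often they encounter this problem, so readers should verify deletion in their own animals.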